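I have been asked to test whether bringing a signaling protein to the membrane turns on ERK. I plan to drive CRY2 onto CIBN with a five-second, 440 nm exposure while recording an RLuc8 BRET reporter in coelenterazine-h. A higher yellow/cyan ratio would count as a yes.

I could get my yes without any signaling. That exposure alone cuts cyan output and inflates the ratio, with brightness returning within two minutes. If absorption by the substrate is responsible, that would explain why color matters. Either way, 490 nm spares the reporter and still activates CRY2. I will filter out 440 nm and start at 55 µW/cm² for 100 ms. Reporter cells with substrate but no CRY2 get pulsed first, watched from baseline to three minutes afterward. Once their ratio stays flat and tagged CRY2 reaches the membrane in parallel dishes, I will use that setting.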